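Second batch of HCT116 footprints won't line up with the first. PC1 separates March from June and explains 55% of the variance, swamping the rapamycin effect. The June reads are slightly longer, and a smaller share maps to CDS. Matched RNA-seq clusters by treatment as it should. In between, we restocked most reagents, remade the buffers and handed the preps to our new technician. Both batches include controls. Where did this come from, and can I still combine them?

Your June samples were probably underdigested, which would explain both longer reads and lower CDS mapping. In order, I'd suspect:

1. The new nuclease is weaker. Check the lot and unit definition, which differs greatly between suppliers, then retitrate.
2. The remade buffer has extra salt or magnesium. Remake it from the March recipe. With MNase, higher salt can preserve 3′UTR fragments and so lower the CDS share. This may not hold in every lab, so check whether June's 3′UTR share rose.
3. The technician cuts higher on the gel or digests differently. Compare gel images, RNA inputs and incubation conditions.

To separate these, digest one lysate with old and new enzyme and buffer, using one operator.

You can probably combine them, since both batches have controls. Keep shared periodic read lengths, assign P-site offsets per library, and model CDS counts with batch plus treatment. Check that rapamycin represses TOP mRNAs in each batch. Keep codon-level analyses separate, and repeat June if the responses disagree.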